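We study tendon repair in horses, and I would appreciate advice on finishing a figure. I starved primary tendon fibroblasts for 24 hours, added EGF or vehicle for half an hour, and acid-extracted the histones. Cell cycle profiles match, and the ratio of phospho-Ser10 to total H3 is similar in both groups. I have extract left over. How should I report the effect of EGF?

Writing "no effect" now could dismiss a real response. In human fibroblasts, EGF raises serine-10 phosphorylation on K9-dimethylated tails, which many phospho-Ser10 antibodies cannot recognize.

Reblot your extracts with an H3K9me2S10ph antibody, after confirming that it binds the doubly modified peptide but not unmodified, K9me2 or S10ph peptides. Run your original antibody in parallel. Normalize each to total H3, divide by its normalized vehicle mean, and present them separately. Experience differs between labs, and horse cells may differ too, so check both marks before drawing your conclusion.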